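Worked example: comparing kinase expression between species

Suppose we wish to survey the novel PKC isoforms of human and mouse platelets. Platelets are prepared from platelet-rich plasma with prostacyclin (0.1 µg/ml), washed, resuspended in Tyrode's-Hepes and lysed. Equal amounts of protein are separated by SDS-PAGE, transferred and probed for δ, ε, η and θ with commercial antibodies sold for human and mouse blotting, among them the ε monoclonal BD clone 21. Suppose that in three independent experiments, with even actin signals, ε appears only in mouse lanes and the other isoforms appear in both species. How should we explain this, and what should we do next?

Your antibody is the first thing to consider, since even actin says nothing about how well it recognises each species' ε. However, PKCε is highly conserved and clone 21 is sold for human as well as mouse blotting. It would need a large species preference to turn comparable amounts into a clear band and a blank lane, which is unlikely.

The secondary antibody also has another possible target. Clone 21 is a mouse monoclonal, so anti-mouse secondary can detect immunoglobulin carried with mouse platelets and give mouse-only bands. On a reducing gel, though, those run near 50 and 25 kDa, well away from ε at about 90 kDa.

Preparation could remove ε if the human platelets became activated and calpain cleaved it. Prostacyclin suppresses activation by raising cAMP and would not clear a kinase from the cells, while washing and Tyrode's-Hepes leave intracellular proteins in place. Loss would have to be nearly complete in three human preparations while sparing δ and θ, which are also susceptible to proteolysis. That is a poor fit.

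I would read this as a real species difference: mouse platelets express PKCε, whereas human platelets have little or none at this detection limit, and both express δ, η and θ. Next, run a human positive control, such as brain lysate, with a recombinant ε dilution series to put a limit on the absence, and confirm the mouse band using ε-knockout platelets. Then test ε function in those knockouts, for example in collagen-induced aggregation and secretion, without assuming that any role carries over to humans.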